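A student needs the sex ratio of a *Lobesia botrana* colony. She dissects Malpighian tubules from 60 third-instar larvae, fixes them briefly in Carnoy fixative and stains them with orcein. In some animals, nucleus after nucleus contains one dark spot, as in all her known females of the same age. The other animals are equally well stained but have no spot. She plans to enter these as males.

**When can a female of this species lack the spot?**

The spot, formed by W chromosome copies, can be tiny or absent in the highly polyploid nuclei of fifth instars. At that stage, a negative calls for checking the gonads.

**Does that concern apply to these larvae?**

No. They are third instars, in which the W body is clear, and her known females confirm that it shows reliably.

**How should she finish?**

She should go ahead, entering animals with a consistent spot as female and those without as male. The female count divided by 60 gives the female fraction.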